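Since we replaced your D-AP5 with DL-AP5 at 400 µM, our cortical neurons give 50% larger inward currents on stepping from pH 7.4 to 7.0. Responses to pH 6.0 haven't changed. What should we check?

The likeliest cause is the 200 µM L-AP5 you have introduced. Like glutamate, it directly potentiates ASIC1a, whereas D-AP5 does not. Greater proton sensitivity gives your pattern, because pH 7.0 lies on the steep foot of the ASIC activation curve, whereas pH 6.0 is near saturation.

Check the pH of the finished solution too. AP5 is acidic, and 400 µM can lower 10 mM HEPES saline by about 0.1 unit, enough to mimic the whole effect. Measure the old and new solutions at recording temperature, including the pH 7.4 baths, and titrate after adding the drug.

To separate these, step the same cells to pH 7.0 in no AP5, your original D-AP5 dose, 200 µM D-AP5 and 400 µM DL-AP5. Match pH within 0.02 unit, vary the order and allow over a minute between steps. An effect that disappears was pH, one shared by both high doses suggests concentration, and one confined to DL-AP5 implicates the L isomer or that batch. Pure L-AP5 or another lot would settle that. Confirm that 100 µM amiloride suppresses the enlarged current.

The simplest fix is to return to 50 µM D-AP5, since even 100 µM DL-AP5 cannot be assumed inert. Avoid pooling recordings from before and after the switch.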